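In previously frozen, dialyzed Aspergillus fumigatus mycelium, dynamic nuclear polarization (DNP) boosts NMR signals roughly thirtyfold after grinding in radical solution, but not at all after simple mixing. DNP uses microwaves to transfer polarization from radicals to nuclei. Longer mixing does not help, so trusting the usual soak loses the whole gain.

The likely explanation is that grinding brings the radical into the cell wall. Alternatively, it may break up clumps and blend glycerol with trapped water, so the sample freezes as a uniform glass, which favors DNP.

Prepare this material by grinding. These amounts and times work, though they aren't established as the best.

1. Make fresh 10 mM AMUPol, a biradical, in d8-glycerol/D2O/H2O (60:30:10 by volume).
2. Add 50 µL to 5 mg of 13C,15N-labeled mycelium.
3. Grind thoroughly for 10–15 minutes.
4. Pack 3 mg of the well-hydrated material into a 3.2 mm sapphire rotor.
5. Measure at about 105 K with 8 kHz magic-angle spinning.

At 600 MHz/395 GHz, a gain near thirty and a polarization buildup time of a few seconds are useful reference points, rather than pass marks.

Whether grinding is needed for fresh mycelium, other fungi, bacteria, plant tissue or other radicals isn't established. Grinding could damage your sample, so check first. Record one-dimensional carbon cross-polarization spectra of a simply mixed portion with microwaves on and off, keeping everything else identical. Calculate the on/off intensity ratio from peaks that belong only to your material. For fungal walls, use the sugar peaks at 99–105 ppm, which do not overlap with glycerol.

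If your material is well enhanced, skip grinding. Otherwise, grind a matched portion and remeasure, adopting grinding if it gives enough gain. If the gain stays poor, test the radical stock and microwaves on a standard, and correct any fault. If the standard works, check radical survival in your sample by electron paramagnetic resonance. If the radical survives, first try further grinding. If it is being lost, first try washing a new portion and grinding it cold.

Where native structure matters, compare conventional spectra before and after grinding for changed peak positions or widths.

Ordinary handling remains right for fully dissolved molecules, which need only mixing, and for conventional solid-state NMR, which uses no radical. For DNP of intact material, start long experiments with the gentlest preparation that gives enough enhancement on the peaks you need.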